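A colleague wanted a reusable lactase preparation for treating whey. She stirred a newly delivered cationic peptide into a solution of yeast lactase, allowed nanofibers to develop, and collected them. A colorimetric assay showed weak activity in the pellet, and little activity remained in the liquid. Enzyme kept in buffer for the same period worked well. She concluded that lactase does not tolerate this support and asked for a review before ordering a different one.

Rejecting the support is premature, because her lactase met dissolved peptide molecules before it met any fibers. Such monomers can inhibit an enzyme that remains active on the completed structure. This is established only for RubisCO with a few related peptides, so she should compare lactase in buffer, in fresh peptide, and with isolated fibers, keeping the two peptide concentrations equal.

If fresh peptide alone suppresses activity, the enzyme should go in last. She should briefly sonicate 2.5–5 mM peptide in a compatible buffer in which lactase is negatively charged, then give it three days at room temperature. An hour at about 400,000 g and 4 °C collects the fibers. Replacing the supernatant with clean buffer is essential, since assembly leaves some monomer behind. She can then bind lactase for 16–20 hours at 4 °C, spin again, and resuspend.

Recovery is the total pellet activity divided by that of a matched free-lactase control. Borrowing an older vial might also help, because powder can assemble during storage, but that is too erratic to rely on.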